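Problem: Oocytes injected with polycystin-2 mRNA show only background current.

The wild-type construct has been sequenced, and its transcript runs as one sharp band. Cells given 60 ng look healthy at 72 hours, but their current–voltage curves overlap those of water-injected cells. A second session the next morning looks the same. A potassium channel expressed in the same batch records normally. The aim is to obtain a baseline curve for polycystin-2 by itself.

Likely cause: The incubation is too short. This channel can take a week to produce measurable current, and extra mRNA alone may not help, since 90 ng can still look blank on day 5. Slow surface accumulation is a possible but unproven reason.

Remedy: Inject a generous batch with 90 ng each and record on day 7. Use buffered 100 mM NaCl and omit calcium, which reduces current in both directions. Set the holding potential to −50 mV, deliver 400 ms steps every 20 mV from −100 to +100 mV, and plot the final current of each step.

Verification: Older cells can become leaky, so keep water controls equally long. Dominant-negative D643K, co-injected 1:1, should suppress the signal while having no effect alone. Switching to 100 mM KCl should enlarge inward current and straighten the curve.

Cautions: Try the longer incubation before substituting F604P. Polycystin-1 bearing an immunoglobulin kappa signal peptide roughly doubles wild-type current but reduces the mutant's inward current. These conditions derive from one laboratory with continuously shaken cultures, so compare 30–120 ng on days 5 and 7 locally.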